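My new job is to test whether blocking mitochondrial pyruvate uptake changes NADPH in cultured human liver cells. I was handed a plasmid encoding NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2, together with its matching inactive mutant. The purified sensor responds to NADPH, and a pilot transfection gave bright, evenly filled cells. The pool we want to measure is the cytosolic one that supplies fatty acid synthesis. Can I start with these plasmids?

The 45-residue linker makes me pause, because a linker that long can keep this fusion from accumulating in mitochondria or chloroplasts even when it carries a targeting peptide. If I needed a matrix reading, I would build a 30-residue version first.

Here, though, only the inhibitor acts on mitochondria. The sensor is made in the cytosol and reports from the cytosol, so it has no import step to fail. Evenly filled cells are what I should see, and shortening would gain me nothing.

I will use the plasmids as they are. I will transfect the sensor and the inactive mutant in parallel, record baseline 405/488 nm excitation ratios, and add inhibitor or vehicle on the same schedule. Each run will end with full reduction and oxidation for calibration. Those treatments move roGFP2 even in the mutant, so I will confirm sensing separately by perturbing NADPH supply. A change seen with the active sensor, but absent from the mutant and the vehicle dishes, will support an effect on cytosolic NADPH.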